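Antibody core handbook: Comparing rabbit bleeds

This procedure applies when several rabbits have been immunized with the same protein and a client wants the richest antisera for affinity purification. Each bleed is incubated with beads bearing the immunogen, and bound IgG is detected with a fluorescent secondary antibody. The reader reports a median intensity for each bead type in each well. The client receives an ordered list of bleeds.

1. Prepare eight fourfold dilutions starting at 1/25, adding protein-free beads throughout to measure background. Titrate pooled positive serum on each plate so that drift is visible.

2. View the raw curves together before scoring. This matters most, because antisera may top out orders of magnitude apart. EC50 cannot register that difference and overrates low curves, so reserve it for bleeds with matching plateaus.

3. When plateaus differ, score the background-corrected area over a fixed log-dilution span, because area credits height as well as position.

4. Record log(immunogen-bead intensity / background-bead intensity) at 1/100 too. A bleed's nearly maximal signal can still indicate its antibody level, whereas more concentrated serum invites noise and prozone. Dilute further if strong bleeds meet at one ceiling.

5. Verify the scores against a separate quantitative assay, using Spearman correlation and checking plots for a flattened upper end, since this practice has little validation across platforms. If one dilution ranks as well as area, omit future titrations.

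6. Report ranks only, because neither score has been shown to scale directly with concentration.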